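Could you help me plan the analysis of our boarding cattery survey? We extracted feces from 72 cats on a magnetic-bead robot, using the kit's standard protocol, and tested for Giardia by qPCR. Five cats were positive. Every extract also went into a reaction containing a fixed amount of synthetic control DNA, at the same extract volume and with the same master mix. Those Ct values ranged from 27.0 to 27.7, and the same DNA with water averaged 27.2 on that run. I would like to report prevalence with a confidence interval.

You can analyze the results you have. Cat feces extracted directly on magnetic beads can carry PCR inhibitors into nearly every extract, which hides weak positives and lowers apparent prevalence. When that happens, it is worth piloting a 2:1 chloroform:methanol wash of the feces before lysis. The sign to look for is control DNA amplifying more than one cycle later with extract than with water. Your largest delay is half a cycle, so there is no reason to wash or re-extract.

1. Record the inhibition check for each sample. Calculate ΔCt as the control Ct with extract minus the mean control Ct with water from the same run. Your values run from −0.2 to 0.5, all below the threshold of 1.

2. Review the ordinary run controls. The Giardia positive control should amplify within its usual range, and the extraction blanks and no-template reactions should be negative.

3. Inspect the five positive curves and apply the cutoff you validated for this assay. Repeat any borderline reactions according to your normal rule.

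4. Confirm that each cat appears only once in the dataset, since regular boarders may have been sampled on more than one visit.

5. Divide the positives by the number of cats tested. If all the calls stand, prevalence is 5/72, or 6.9%. Use a Wilson interval because the positive count is small. This gives a 95% interval of about 3% to 15%.

6. Describe the result as the proportion of cats with detectable Giardia DNA in one sample. Shedding is intermittent, so a single collection can miss infected animals. Mention any cats that shared a household, since the simple interval assumes independent observations.

In your methods, state that you used the standard extraction and that no extract showed inhibition. The control tests amplification only, so do not present it as a measure of extraction recovery.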